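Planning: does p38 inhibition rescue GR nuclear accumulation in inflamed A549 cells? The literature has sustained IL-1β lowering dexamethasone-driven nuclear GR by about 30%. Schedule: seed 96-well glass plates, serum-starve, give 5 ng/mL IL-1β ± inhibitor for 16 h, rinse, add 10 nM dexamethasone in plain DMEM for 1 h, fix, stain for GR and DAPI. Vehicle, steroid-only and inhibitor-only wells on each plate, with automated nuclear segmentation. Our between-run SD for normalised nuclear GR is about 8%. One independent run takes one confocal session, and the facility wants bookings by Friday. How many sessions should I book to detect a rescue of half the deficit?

Half of a 30% deficit is 15 points. If my 8% SD applies to each condition independently, the within-run difference has an SD of about 11, and a paired two-sided test at 5% needs about seven runs for 80% power. Sharing a plate may cancel some noise, but extra wells won't count as extra runs. All of that assumes my schedule actually produces the 30% deficit.

Could the steroid swamp it? At 10 nM, dexamethasone should give substantial but submaximal translocation, so I'm comfortable there. Starvation or the inhibitor could shift baseline GR, but all wells are starved alike and I have inhibitor-only wells. IL-1β may change cell shape, though segmenting on DAPI should keep the nuclear measurement reasonably robust.

The rinse bothers me more. It prepares the wells for steroid, but it also takes away the cytokine, and plain DMEM doesn't put it back. The published figure is for sustained IL-1β, whereas my cells get an hour of recovery exactly when GR is moving. p38 activity and GR phosphorylation can fall within tens of minutes, so the untreated inflamed wells could partly rescue themselves. A reversible inhibitor washes out too, further blurring the comparison. Some suppression may persist after 16 hours through altered gene expression, but I can't assume that all of it will. If the deficit fell to 15%, I'd be chasing 7.5 points and would need about twenty sessions. Keeping the treatments present costs only a little reagent.

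I'll book seven sessions and add the dexamethasone in medium that still contains each well's IL-1β and inhibitor or vehicle. I'm fairly confident in that number if the published effect carries over to my cells, which is the remaining risk. I'll therefore check the deficit between steroid-only and IL-1β plus steroid wells in the first two runs, and release the later bookings if it is clearly far short of 30%.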